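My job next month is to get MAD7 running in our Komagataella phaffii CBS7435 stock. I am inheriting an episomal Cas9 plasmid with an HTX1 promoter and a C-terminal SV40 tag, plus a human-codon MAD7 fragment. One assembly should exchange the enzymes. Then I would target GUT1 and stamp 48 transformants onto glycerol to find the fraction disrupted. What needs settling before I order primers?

The tag has to change. SV40 serves Cas9 well as a nuclear localization signal, but on this MAD7 gene I should expect only a mutant or two among my 48, possibly none. The yeast's own Set7 signal raises average GUT1 disruption about tenfold or more. If it does that by holding nuclear MAD7 to a tolerable dose, extra copies could backfire. I must also retest after any recoding, since a host-optimized gene can fail even with Set7. I'll keep the human codons and order primers that replace SV40 with a single C-terminal Set7 signal.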